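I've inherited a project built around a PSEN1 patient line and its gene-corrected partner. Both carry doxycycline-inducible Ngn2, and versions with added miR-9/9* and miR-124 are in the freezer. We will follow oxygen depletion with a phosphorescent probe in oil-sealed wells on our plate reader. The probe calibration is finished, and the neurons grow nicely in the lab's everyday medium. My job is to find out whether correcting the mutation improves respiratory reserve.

What would stop me from seeing an improvement? The uncorrected neurons have to show a deficit first, and our everyday B-27 contains antioxidants that may hide it. Neither a matched genetic background nor an optical readout gets around that. My primary arm must therefore be B-27 minus antioxidants, with complete B-27 alongside for reference.

Timing is the other big decision. The microRNA versions could separate by day 12, while plain Ngn2 neurons might take until day 20. I'll thaw the former if their construct lacks Bcl-xL, another possible source of protection, and book the reader for both days regardless.

Doxycycline runs for five days and then comes out. That same day, both partners go into Neurobasal Plus with the minus-antioxidant supplement at 2%. I also need CultureOne and GlutaMAX at 1% each, BDNF and GDNF at 20 ng/mL each, ascorbic acid at 200 µM, dibutyryl-cAMP at 300 µM and laminin-511 E8 at 0.5 µg/mL. Medium changes fall every third day.

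For reading, I'll use 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. The oil makes serial additions awkward, so matched wells will get vehicle, 1 µM oligomycin, oligomycin plus FCCP titrated around 0.5 µM, or 0.5 µM rotenone and antimycin A. After adjusting for nuclear counts, I'll take that last group's rate off the others and divide the FCCP value by the vehicle value.

I want survival and maturation markers to be comparable, and the share of CellROX-positive neurons to support the respiration result. If the corrected cells start failing, both lines get the same shorter withdrawal.

This rests on few lines, and not every lab sees it, so my first plates will test whether the gap really depends on the supplement. At most, I'll claim that correction eases a vulnerability under reduced antioxidant support.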